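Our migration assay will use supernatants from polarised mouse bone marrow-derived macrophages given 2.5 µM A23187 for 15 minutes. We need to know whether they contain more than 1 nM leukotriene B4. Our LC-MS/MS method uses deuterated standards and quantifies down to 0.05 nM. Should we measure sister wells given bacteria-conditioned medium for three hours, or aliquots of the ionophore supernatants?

Extraction loss would worry most people, but your deuterated standards correct for it.

A single stock treatment also raises the possibility that capable cells are being prompted too gently. Neuroscientists see this when an activating vector, diluted for hippocampal neurons, leaves infected Purkinje cells unlabelled, probably because their threshold differs. In your cells, brief ionophore can yield much less than 3 hours with 1% *Staphylococcus aureus*-conditioned medium. Labs disagree, so a claim about capacity would need that checked.

However, this misleads only when low output is read as inability. You are asking what those particular supernatants contain, and your method reaches well below the deciding concentration. A low value would be the correct answer, however weak the stimulation. Measure aliquots of the ionophore supernatants, keep the treatment unchanged, and compare the result with 1 nM.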